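In fixed fission yeast imaged by three-dimensional structured illumination microscopy, strains with different GFP-tagged nucleoporins give reproducibly different nuclear pore counts. If you treat markers as interchangeable, you can mistake a marker difference for an effect of your mutation or treatment. Counts also vary between replicates of one marker.

The cause is unknown, with no evident link to brightness or subcomplex membership. The markers may report the same pores differently, or the tagged strains may really differ in pore number or clustering. Batch variation could also contribute.

First, use the same nucleoporin and fluorophore in every condition you compare. Avoid the basket proteins Alm1 and Nup211 for total counts. Expect Alm1 to miss about half the pores, and Nup211 may behave similarly.

Second, include a control carrying your marker in every experiment. Compare cells at the same cell cycle stage, with fixed detection settings.

Third, divide each count by nuclear surface area, then by the mean density of that experiment's control. Report these ratios across replicates. This normalization is workable, though not shown to be better than using raw densities. It isn't established that a marker's offset stays constant across conditions, so repeat an important comparison with a second marker and its own control.

Even with one marker, expect to undercount by roughly 10–30% at typical densities, judging from simulations. Undercounting grows with density and probably with clustering, so neither normalization nor a second marker reliably removes it. Cross-check density changes against total nuclear fluorescence per surface area from unreconstructed images. If only the count falls, don't conclude that pores were lost.

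If you must mix markers, grow, fix and image wild-type strains with each marker side by side on three days, and calculate each day's density ratio. Treat the pair as comparable under those conditions only if both the ratios' departure from one and their scatter are small beside your effect of interest. Otherwise, keep separate baselines. This can reveal an offset, but not its cause.

Whether marker dependence extends to other species, microscopes or detection algorithms isn't established. Nup40-mCherry and Nup44-GFP correlate well in pore number and position within the same nuclei, although correlation does not exclude an offset.

In wild-type cells, one marker suffices to show that pore number rises through interphase or that pores are depleted near the spindle pole body, although that depletion is weaker with Nup37 and Nup97. Within one experiment using one marker, raw and normalized densities give the same fold change. When comparing genotypes or treatments across experiments, keep one marker throughout and report each result relative to its own control.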